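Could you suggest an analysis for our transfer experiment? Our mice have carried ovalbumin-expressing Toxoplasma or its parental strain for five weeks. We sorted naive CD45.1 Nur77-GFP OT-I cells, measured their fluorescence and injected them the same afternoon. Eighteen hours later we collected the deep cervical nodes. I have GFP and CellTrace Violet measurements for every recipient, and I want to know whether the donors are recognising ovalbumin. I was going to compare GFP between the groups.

Go ahead with GFP. The reporter can mislead when cells are expanded in culture and then spend a week in a chronically infected host. Leftover signal, antigen-independent induction or fading after an earlier encounter might then erase the difference between groups, and dye dilution should decide. Your cells went in naive and came out after eighteen hours, so they carry no signal from culture, and newly induced GFP has had little time to fade.

1. Gate live, single CD8 cells and select the CD45.1 donors.
2. Set a GFP-high threshold above the bulk of donors from parental-infected mice. Naive reporter cells have some basal GFP, so non-fluorescent host cells would put the threshold too low.
3. Record the percentage above that threshold and the median GFP for each mouse.
4. Compare the two infections, using mice as replicates.

A reproducible increase over the parental group supports recognition of ovalbumin and confirms that the reporter discriminates in your system. Expect the violet dye to remain undiluted, because naive cells generally need more than a day to divide.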